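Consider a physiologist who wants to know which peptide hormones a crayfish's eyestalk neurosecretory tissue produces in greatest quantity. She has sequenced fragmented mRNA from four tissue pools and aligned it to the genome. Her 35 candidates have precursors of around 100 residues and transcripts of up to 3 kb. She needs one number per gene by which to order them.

Fragments report only the stretch of RNA they came from. Let a fraction f of a transcript be coding, with depth C, and the remainder have depth U. Transcript TPM is then roughly proportional to fC + (1 − f)U. With even coverage, this equals C. With small f and a deeply covered 3′ untranslated region, U dominates, so a scarcely made hormone can rank highly. Only C measures peptide-coding RNA. She should therefore rank on C = aligned coding bases / coding length, normalised per library, and inspect each leader's coverage for reads across the mature peptide.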